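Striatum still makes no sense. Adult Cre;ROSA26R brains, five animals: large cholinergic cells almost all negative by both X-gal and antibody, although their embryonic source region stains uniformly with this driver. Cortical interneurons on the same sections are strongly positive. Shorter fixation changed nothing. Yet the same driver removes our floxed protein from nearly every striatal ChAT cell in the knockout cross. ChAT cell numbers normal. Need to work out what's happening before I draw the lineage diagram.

The likeliest explanation is a reporter false negative: the cholinergic cells recombined but express too little beta-gal as adults. Weak or mistimed Cre is normally the first suspect, but their uniformly labeled source and loss of your floxed protein both argue that they've seen Cre. Positive cortical cells don't guarantee reporter expression in another cell type. R26R labels most adult forebrain neurons with a suitable driver, but how completely varies between labs, so confirm this in your cells.

Less likely, Cre recombines your floxed allele more readily than R26R in these cells, or the protein disappears indirectly. I'd separate these as follows.

1. Cross the driver to Ai14 or the neuronal reporter Tau-lox-STOP-lox-mGFP-IRES-nlacZ, which tests a different locus, and count labeled ChAT cells in three age-matched adults. Nearly complete labeling establishes a history of Cre activity.
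2. Meanwhile, stain your existing cross at E15.5, P0 and P14, using Isl1 with Nkx2.1 before ChAT is reliable. Early labeling that fades indicates reporter downregulation, though an early blank doesn't rule out a reporter problem.
3. For direct evidence, laser capture ChAT cells and PCR for both recombined alleles. Finding both means expression failed, finding only your target means unequal recombination, and finding neither suggests indirect protein loss.
4. If you have a germline-recombined R26R animal, stain its striatum. Negative ChAT cells there prove the reporter's blind spot.

Don't draw these cells as a separate lineage. Place them provisionally within it, and check for Cre expression in postnatal ChAT cells, since late activity could also explain the knockout and would label them with either reporter regardless of origin.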